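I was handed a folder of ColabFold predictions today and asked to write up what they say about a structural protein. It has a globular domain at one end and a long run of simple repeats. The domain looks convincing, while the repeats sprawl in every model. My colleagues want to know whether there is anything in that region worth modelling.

Repeats can come out as coil simply because MMseqs2 aligned almost nothing to them. My models all share one alignment, so their agreement cannot rule that out. I need the non-gap count at each residue first. If it drops across the repeats, I will run Jackhmmer on the unmasked sequence against UniRef90, small BFD and MGnify, where far more matches may be waiting. Then I will merge the hits, recount and predict again. The repeats may really be disordered, so any recurring fold stays a candidate until I can compare it with diffraction or NMR data.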